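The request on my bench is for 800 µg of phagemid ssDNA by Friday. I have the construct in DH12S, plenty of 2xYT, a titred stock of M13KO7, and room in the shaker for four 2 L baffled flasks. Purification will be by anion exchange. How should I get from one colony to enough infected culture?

I need both to multiply cells and to turn them into producers, and could do either first. Converting a few and growing them is economical, but only if their offspring stay productive. If they don't, the harvest is limited by the number I converted.

Helper infection is the conversion here, so saving helper with a small starter could cost me the batch. In this system, dilution after infection can abolish yield, possibly through production fading with division. Labs don't all agree, so I'll dilute a small infected sample and compare its particles with undiluted ones on a gel.

For the batch, I'll maximise the cells initially infected. Four 200 mL cultures will grow to OD600 0.6, where yield can be several times that from 0.05–0.1. Each gets about 3 × 10¹¹ pfu, since a large excess adds nothing. Two hours later I'll add kanamycin to 75 µg/mL and shake overnight in the same volume.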